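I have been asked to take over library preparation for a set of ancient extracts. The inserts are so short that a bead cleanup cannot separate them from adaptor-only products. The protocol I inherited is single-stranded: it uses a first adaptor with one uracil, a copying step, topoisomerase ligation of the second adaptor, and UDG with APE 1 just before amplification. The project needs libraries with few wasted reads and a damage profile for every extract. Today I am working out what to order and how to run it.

I should start by asking where uracil occurs in this reaction. It is in the adaptor, which is how digestion kills dimers. It is also in the inserts, as the deaminated cytosine I am supposed to measure, and UDG will attack both.

My first thought is that the copy already holds the information. But topoisomerase attaches the second adaptor to the original strand, and the copy only becomes complete at fill-in, after the enzymes have acted. Libraries made this way can lose their 3′ C-to-T rise yet keep the 5′ one, an asymmetry that remains unexplained. Yield, insert size and mapping rate would give me no warning.

So the essential change is to suppress dimers without UDG.

1. I will order a short, 5′-phosphorylated first adaptor with a dSpacer, a stable abasic mimic, replacing the uracil near the 5′ end. I want HPLC purification, because topoisomerase probably turns unphosphorylated contaminants into dimers.
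2. After ligating it, I will copy with Taq, which reads through uracil, then add the second adaptor and purify.
3. I will leave out UDG and APE 1. The spacer reportedly works without APE 1, which my blank will have to confirm.
4. I will fill the nick in the PCR mix at 72°C for five minutes before denaturing, and amplify with a uracil-tolerant enzyme.
5. I will titrate the input to see where dimers emerge, since the spacer is weaker than digestion at the lowest amounts.
6. I will sequence lightly and plot each end separately. Both should show rising C-to-T. I should not expect 3′ G-to-A, which belongs to double-stranded libraries.

The evidence here covers little material and just one protocol. If any inherited library shows only 5′ damage, I will remake it from the same extract without UDG before I question the sample.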